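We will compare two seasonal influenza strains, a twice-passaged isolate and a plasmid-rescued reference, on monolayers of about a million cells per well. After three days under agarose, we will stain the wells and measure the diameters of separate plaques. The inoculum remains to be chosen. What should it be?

Comments: Differently sourced materials can differ in ways their ratings miss, just as equally rated amylase lots can give different resistant starch values for one flour. In airway growth curves, an isolate can seem less fit at 0.01 infectious units per cell but not at 0.001, which makes a dose series necessary. That probably requires defective particles from the stock to reach the same cells as intact virus, or to trigger appreciable interferon.

Separate plaques, though, require only a few dozen infectious units per million cells. Each starts from one unit, with negligible chance of company, so ordinary practice serves.

1. Plate tenfold dilutions of both stocks in triplicate.
2. Select wells with roughly 10 to 50 plaques.
3. Measure and compare diameters as usual.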